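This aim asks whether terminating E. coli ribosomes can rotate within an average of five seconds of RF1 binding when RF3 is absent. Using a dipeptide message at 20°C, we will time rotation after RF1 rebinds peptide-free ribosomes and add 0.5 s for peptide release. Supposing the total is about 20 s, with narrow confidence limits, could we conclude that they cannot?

The authors infer the speed of a first round from later rounds. Such estimates leave out any preparation that is needed only once, and these ribosomes do have some. Following true termination, they await an RF3-independent activation, about 30 s at this temperature, which rebinding ribosomes have already completed. Its cause is unknown, and the allowance for peptide release doesn't cover it.

To overturn the proposed conclusion, though, the omission would have to make ribosomes look slower than they are, and it can only make them look faster. The aim asks solely whether the mean exceeds five seconds. If part of the journey takes 20 s, the whole must take at least that long. The conclusion would stand, and I recommend running the rebinding experiment as written.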